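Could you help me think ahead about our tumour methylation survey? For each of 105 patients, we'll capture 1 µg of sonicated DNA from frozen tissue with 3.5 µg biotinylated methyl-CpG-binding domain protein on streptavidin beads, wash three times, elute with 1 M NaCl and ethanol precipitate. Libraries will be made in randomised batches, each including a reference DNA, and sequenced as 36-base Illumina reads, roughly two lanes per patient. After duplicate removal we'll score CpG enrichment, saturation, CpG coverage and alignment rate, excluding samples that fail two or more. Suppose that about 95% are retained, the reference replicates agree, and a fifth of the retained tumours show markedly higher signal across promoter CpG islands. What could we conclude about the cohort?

The first question is whether the retained tumours represent the cohort. A lost ethanol pellet, salt carried into ligation or a poor lane could exclude perfectly usable DNA. However, only about five patients are excluded. If 20 of 100 retained tumours have high signal, the full-cohort proportion lies between 20 and 25 of 105, or 19% to 24%, whatever those five contain. Repeating them could recover data but would hardly change the conclusion.

The capture reagents also select among fragments. The protein favours densely methylated DNA, washing removes weak binders, and 1 M NaCl may leave some of the tightest binders behind. The biotin–streptavidin link withstands this salt, while nonspecific sticking to beads mainly adds background. These effects are shared across samples, and incomplete elution would tend to understate island hypermethylation. Sonication alters the number of CpGs per fragment, but creating a marked subgroup would require substantially different fragment sizes, which library traces would reveal. Frozen tissue, randomised batches and concordant references make a processing explanation unlikely.

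Finally, capture and sequencing measure each region's share of the recovered DNA. A tumour that has lost methylation from repeats will devote more reads to whatever remains methylated. Doubling island signal this way would require losing roughly half of the other captured material, and would raise constitutively methylated islands too. It could affect the size of the difference, but would not readily produce strong peaks at normally unmethylated promoters.

The likeliest conclusion is that about a fifth of the cohort has widespread promoter CpG island hypermethylation, consistent with a CpG island methylator phenotype, and that exclusions have not materially biased that fraction. The signal is relative enrichment, so it does not establish percentage methylation or gene silencing. Targeted bisulfite sequencing of representative high and low tumours, interpreted alongside tumour content, would confirm and quantify the difference.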